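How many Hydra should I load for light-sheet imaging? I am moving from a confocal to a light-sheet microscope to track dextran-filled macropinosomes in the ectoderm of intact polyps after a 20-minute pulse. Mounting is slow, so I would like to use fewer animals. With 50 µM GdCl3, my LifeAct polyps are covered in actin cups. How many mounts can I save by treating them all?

Plan on saving none. Divide your target vesicle count by the untreated yield per animal, counted over your light-sheet imaging area. In intact Hydra, this dose markedly increases cups without detectably increasing filled macropinosomes after a 20-minute pulse. Cups are intermediates, so they can accumulate by lingering or failing to close, whichever microscope you use. The uptake evidence is limited, and a modest change remains possible. To check, pulse treated and untreated polyps in parallel, wash them and count filled vesicles. Drop mounts only if that count rises across independent preparations.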